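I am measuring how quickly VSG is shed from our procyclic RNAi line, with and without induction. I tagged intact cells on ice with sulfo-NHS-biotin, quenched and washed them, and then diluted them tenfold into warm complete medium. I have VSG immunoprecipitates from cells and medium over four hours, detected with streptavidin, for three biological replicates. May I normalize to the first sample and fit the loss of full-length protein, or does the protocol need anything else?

Yes, you can normalize and fit as planned. The first sample can mislead in lines like yours when the label is a radioactive amino acid, because translation may keep incorporating it for up to half an hour after dilution. That situation calls for cycloheximide in the chase. Your label was attached chemically, and the reagent was quenched and removed. VSG made afterward carries no biotin, so an inhibitor would only risk disturbing the cells.

Measure background-subtracted bands within the detector's linear range, using equal cell equivalents. Divide each full-length signal by its own time-zero value, keeping the early points. Confirm that the released fragment accumulates as the cellular band fades, and investigate degradation or recovery if their sum drops.

Fit each replicate to F(t) = exp(−kt), inspect the fit, and report ln(2)/k with a confidence interval for each condition. Treat values beyond four hours as imprecise. Your result describes loss of VSG that was already on the surface, so it does not measure ER exit or delivery.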